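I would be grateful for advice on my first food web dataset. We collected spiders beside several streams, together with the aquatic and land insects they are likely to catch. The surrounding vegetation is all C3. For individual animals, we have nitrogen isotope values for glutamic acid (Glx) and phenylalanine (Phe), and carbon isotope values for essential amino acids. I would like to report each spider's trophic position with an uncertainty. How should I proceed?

The key decision is to treat the final feeding step separately. Most consumers raise D, defined as δ15N_Glx − δ15N_Phe, by about 7.6‰ over their diet, but spiders appear to raise it by only about 1.9‰. Under the textbook equation, a spider living on strict herbivores gets a trophic position (TP) of 2.25 when it belongs at 3. Dividing everything by 1.9 also fails, because the insects beneath it fractionate normally.

1. Use the carbon data to estimate f, the proportion of each animal's protein that originated in algae. Confirm that your aquatic insects really depend on algae, and assign anything derived from litter to the land. Misjudging f by 0.1 shifts TP by about 0.15.

2. Give each animal its producer value, β_mix = 3.4 × f − 8.4 × (1 − f).

3. For spiders, use **TP = 2 + (D − β_mix − 1.89) / 7.64**. This removes their own enrichment and credits them with one whole step for it.

4. For insects, use TP = 1 + (D − β_mix) / 7.64. Do not tune β to put them at 2, since that erases real omnivory and microbial steps.

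5. Test the spider constant, which rests on thin evidence, particularly for web builders. Within the algal, living plant and litter channels, subtract D of the lowest prey from D of the spiders. Intermediate consumers inflate this figure, so read it as a rough ceiling. Values well under 7.6‰ argue against the usual constant.

6. Recalculate many times with random draws of f, the measurements and the constants. Use standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

7. Confirm that spiders lie roughly one level above their diet-weighted prey.

When reporting, state that the equation allows one spider step, so it undercounts chains where spiders eat each other.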